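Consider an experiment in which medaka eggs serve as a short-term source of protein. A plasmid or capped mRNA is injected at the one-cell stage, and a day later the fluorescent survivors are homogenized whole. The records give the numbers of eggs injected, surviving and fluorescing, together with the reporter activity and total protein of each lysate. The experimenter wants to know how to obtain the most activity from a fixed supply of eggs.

Begin with what enters the tube.

1. Activity per positive egg is A = E + X, where E is made inside the embryo and X outside it. Conventional cytoplasmic injection favors E, because material crosses poorly from yolk to embryo. A whole-egg lysate measures the sum.

2. That sum depends jointly on construct and site. Taking cytoplasmic ef1αA plasmid as 1, expect β-actin plasmid and mRNA also to be near 1 in cytoplasm. In yolk, expect about 3.5 for ef1αA, somewhat under 1 for β-actin, and about 1 for mRNA. A cytoplasmic comparison therefore cannot reveal the best construct. Expression in the yolk syncytial layer is a possible, unproven explanation.

3. Only surviving, positive eggs are collected. If S is the surviving fraction and P the fraction of survivors that fluoresce, yield per injected egg is Y = A × S × P.

4. P is high under all these conditions and nearly cancels in a ratio, so counting fluorescent eggs conceals the difference.

5. Yolk injection leaves about four-fifths as many survivors. Provided total protein per egg is similar, the yolk-to-cytoplasm yield ratio for ef1αA is about 3.5 × 0.8, or nearly three. Matching the usual survivor count takes 1/0.8 = 1.25 times as many eggs.

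6. It follows that the coding sequence should go under ef1αA in a Ds plasmid, delivered into the yolk. Use 2–4 nL containing 10 ng/µL plasmid and 100 ng/µL Ac transposase mRNA. Doubling the plasmid lowers S without raising A.

7. Incubate at 28°C and collect at one day, after which A declines. Homogenize 40 positive eggs per 50 µL of buffer, retaining the yolk, and assay the cleared supernatant against uninjected controls.

These values have narrow support, so measure Y at both sites for your own protein and strain. The argument does not apply when only embryonic or germline expression matters.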